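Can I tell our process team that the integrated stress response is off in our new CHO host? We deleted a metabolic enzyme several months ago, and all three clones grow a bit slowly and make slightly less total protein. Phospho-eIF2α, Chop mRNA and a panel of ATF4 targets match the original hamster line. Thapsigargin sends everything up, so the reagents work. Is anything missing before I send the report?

**Accepted answer:** For now, write "markers unchanged; low-level activation remains possible." Over months, feedback can dampen both eIF2α phosphorylation and the transcription downstream, so your assays may all miss a weak response for the same reason. Thapsigargin shows that they detect a huge response, which leaves their sensitivity to a small one unknown.

The missing measurement is ATF4 translation.

1. Get a reporter with a red fluorescent protein behind ATF4's two upstream open reading frames, plus GFP under its own copy of the same promoter. GFP accounts for promoter activity and your clones' lower protein synthesis.
2. Transduce the original host and each clone at under 50% positive cells, and sort them with identical gates.
3. Give every line vehicle or the pathway inhibitor ISRIB, starting at 500 nM for 24 hours. Check inducibility with 250 nM thapsigargin overnight. Titrate both for CHO.
4. Collect at least 5,000 single cells per sample by flow cytometry on four separate days.
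5. Compute red/GFP per cell. Divide each sample's median by that day's median for the vehicle-treated original host to get R. Days are your replicates, so add more if they scatter widely.
6. Restore the enzyme with a blue fluorescent tag, and compare R against a tag-only control within the blue-positive gate.

Call the response active if R is consistently above 1 across clones and both ISRIB and the restored enzyme bring it toward the host's level. Look at the colors individually, since dimmer GFP alone inflates R. ISRIB may lower the host's signal too, so test the genotype-by-treatment interaction.

This approach has limited validation and no accepted cutoff. If you can, check that endogenous ATF4 gains ribosome footprints without a matching mRNA rise. Before blaming the pathway for poor growth or yield, measure each during about a week of ISRIB.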